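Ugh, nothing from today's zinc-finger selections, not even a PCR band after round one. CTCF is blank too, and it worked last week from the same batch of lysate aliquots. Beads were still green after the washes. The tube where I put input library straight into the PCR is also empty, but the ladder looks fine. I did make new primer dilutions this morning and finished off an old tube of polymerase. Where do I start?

Start with the PCR. The input library never touched protein or beads and still failed, so that alone could explain every blank. Green beads say the tagged protein stayed on, and the ladder says the gel and stain worked. Your selections may well be fine, so keep any remaining beads or eluates, with beads in the fridge and eluates frozen.

The suspects, in order, are these:

- The new primer dilutions could be wrong, through a missed tenfold step, the wrong stock or the same primer twice. Remake them from the stocks, aiming for about 0.5 µM each in the reaction.
- The last of the polymerase may have been dead or too little to pipette properly. Open a fresh tube with its matching buffer.
- Something may have been left out of the master mix, or the cycler program changed. Use fresh dNTPs and check the program against last week's.

The quickest test is a small PCR on input library with fresh enzyme, comparing this morning's primers with remade ones. Add last week's primers if any remain, a previously successful PCR product diluted about a thousandfold as a second template, and a water control. Around 15 to 20 cycles should be plenty.

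If only this morning's primers fail, you have your answer. If both sets work, it was the old enzyme or a mixing slip. If only the old product amplifies, check the library tube. If nothing does, try another cycler and a colleague's working reagents, then replace the primer stocks.

Once the input amplifies, try CTCF first, then the rest using half of what you saved. If all the beads went into the failed PCR, the selected DNA is probably still in those tubes, so clean it up and amplify again, or seed a fresh reaction with a few microlitres. You only need to repeat round one if that fails for CTCF while the input works.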